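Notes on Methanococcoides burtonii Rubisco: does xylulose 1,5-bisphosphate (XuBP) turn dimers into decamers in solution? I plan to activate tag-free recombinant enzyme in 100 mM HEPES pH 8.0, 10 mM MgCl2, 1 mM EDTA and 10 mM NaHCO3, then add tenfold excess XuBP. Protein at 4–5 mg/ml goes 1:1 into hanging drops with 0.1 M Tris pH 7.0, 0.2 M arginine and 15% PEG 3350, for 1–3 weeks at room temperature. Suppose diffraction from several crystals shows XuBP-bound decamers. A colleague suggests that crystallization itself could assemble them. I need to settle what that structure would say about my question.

Decamers in several crystals would show that the assembly is reproducible under these conditions, but every crystal shares the same possible bias. Five dimers must join, so assembly can depend steeply on concentration. The drops will return to roughly 4–5 mg/ml as they equilibrate, PEG favours association, and protein in the lattice reaches hundreds of mg/ml. Over weeks, a growing crystal can also capture a rare decamer and pull the equilibrium towards it. A solution of mostly dimers could therefore give the same structure. Large, well-packed interfaces would make the decamer more credible, but would not show that XuBP caused it, since magnesium is also present and I have no ligand-free comparison.

I should run size-exclusion chromatography with multi-angle light scattering on activated enzyme with and without XuBP, at several matched protein concentrations, keeping magnesium, bicarbonate and any ligand in the running buffer. A ligand-dependent fivefold increase in mass would answer my question.

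My colleague is right. The structure would show that XuBP-bound enzyme can form decamers, but not that XuBP assembles them in solution.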